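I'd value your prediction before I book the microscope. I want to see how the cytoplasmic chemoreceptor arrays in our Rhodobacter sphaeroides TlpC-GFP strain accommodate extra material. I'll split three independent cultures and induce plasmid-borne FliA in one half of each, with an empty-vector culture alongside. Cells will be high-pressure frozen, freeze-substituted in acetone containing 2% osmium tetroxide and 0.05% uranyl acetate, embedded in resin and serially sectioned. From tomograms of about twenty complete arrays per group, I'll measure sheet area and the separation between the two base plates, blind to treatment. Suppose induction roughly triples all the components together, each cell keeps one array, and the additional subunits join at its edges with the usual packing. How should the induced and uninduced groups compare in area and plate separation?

These arrays are sandwiches of two CheA/CheW base plates with receptors extending inward between them. Receptor length and overlap set the separation, while the number of subunits sets the area.

GFP could self-associate at this density and bend the sheets. However, both groups carry the same tag, and tripling all components together preserves its proportion. Bending would change the answer only if it disrupted the sandwich or prevented edge growth, contrary to the stated packing. Curvature matters mainly for measurement, because projected area underestimates a curved sheet.

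Processing also does more than preserve and stain. Osmium can damage proteins, acetone and resin cause shrinkage, and sections thin under the beam. Cold substitution limits the damage, and although the fine lattice may be lost, plates tens of nanometres apart should remain distinguishable. Dimensional errors of roughly 10–20% would affect both groups similarly and could not conceal a threefold change.

Induced arrays should therefore have about three times the sheet area, or about 1.7 times the linear extent if their shape is similar, with essentially unchanged plate separation. The empty-vector group should resemble the uninduced one. Area should be traced along the sheet through the serial sections, and separation measured perpendicular to the plates.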